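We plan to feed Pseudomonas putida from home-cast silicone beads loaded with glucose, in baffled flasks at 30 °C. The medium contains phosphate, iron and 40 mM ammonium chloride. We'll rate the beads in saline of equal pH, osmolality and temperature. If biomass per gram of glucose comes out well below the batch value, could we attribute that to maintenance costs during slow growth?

Your denominator would be measured outside the medium where it applies. Any omitted component that suppresses the supply then makes the consumer look inefficient, because it is charged for more than it received.

Here I would suspect ammonium, which could make you overestimate maintenance. It roughly halves measurable glucose from standard silicone release plates at your concentration, possibly through chemistry between ammonia and glucose within the matrix. Your beads may or may not share this, as one high-release formulation is nearly immune for unknown reasons.

Before interpreting the yield, rate your own beads in complete, cell-free medium alongside the saline. Take three flasks per time point, correct for evaporation, and fit rate and initial burst. A shallower slope in medium would show that the saline rating is inflated. Either way, calculate yield from the curve in medium.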